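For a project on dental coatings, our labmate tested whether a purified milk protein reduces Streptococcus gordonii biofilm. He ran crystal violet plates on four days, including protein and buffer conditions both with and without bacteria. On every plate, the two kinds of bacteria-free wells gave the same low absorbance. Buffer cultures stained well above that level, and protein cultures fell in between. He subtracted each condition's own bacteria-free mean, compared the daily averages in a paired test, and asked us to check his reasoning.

His calculation can stand. The thing to look for in an assay with added protein is whether the protein raises staining in wells without bacteria. When it does, that extra colour may be smaller or missing in the cultures, and taking it away can make an inactive protein look inhibitory.

On his plates, however, the bacteria-free wells read alike with protein and with buffer. The gap between those two readings is exactly the amount by which separate blanks and a shared blank would disagree about the treatment effect. With that gap negligible beside the difference between cultures, there is no extra background to oversubtract and no reason to redo the analysis.

He should finish as planned, taking corrected protein culture minus corrected buffer culture for each day and reporting the mean difference with its confidence interval. Using days as replicates was right, and his buffer cultures had enough signal to show a loss. If the interval lies below zero, he can conclude that the protein reduced biofilm staining under these conditions.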